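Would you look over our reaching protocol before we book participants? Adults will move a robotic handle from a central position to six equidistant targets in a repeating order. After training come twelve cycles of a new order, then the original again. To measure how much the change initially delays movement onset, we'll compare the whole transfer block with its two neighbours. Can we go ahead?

Reach distance would be most people's first concern, but your equidistant targets settle that. I'm more concerned that your unit of analysis may be wider than your effect. Whenever a boundary encloses both affected and unaffected material, the difference looks smaller than it is. Fly anatomists encounter this when they measure standard brain compartments and overlook strongly male-enlarged regions that don't follow those borders.

Your compartments are blocks. In screen-based tasks, people's predictions begin adapting within two or three repetitions, and need a similar spell to readjust when the trained order returns. I suspect the same in reaching, though that needs checking. If so, most of your transfer trials will be partly adapted, while some baseline trials will still be disrupted. Both would make the initial delay look too small.

Go ahead once the analysis separates initial cost, adaptation and recovery. Specify the first two transfer cycles as a provisional early window, and subtract the final training cycles from their median correct onset time. Compare equally long early and late windows for adaptation, allowing for drift during training. Score the return separately. Plot every cycle too: a falling transfer curve would support my suspicion, whereas a flat one would favour the more precise whole-block score.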